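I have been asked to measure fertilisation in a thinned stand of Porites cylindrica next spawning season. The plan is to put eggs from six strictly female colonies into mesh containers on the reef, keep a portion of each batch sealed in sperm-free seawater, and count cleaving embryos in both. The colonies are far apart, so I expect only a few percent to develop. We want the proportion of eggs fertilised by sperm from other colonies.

Do I need larval genotypes? I would with a hermaphrodite such as Platygyra daedalea, whose egg-sperm bundles can self in mesh containers while sealed controls stay blank. In a sparse spawning, that could account for all the apparent outcrossing.

My donors are strictly female, though. They put no sperm into the containers, so any sperm that fertilises an egg came from another colony. The sperm-free portions will check for contamination during handling. I will count embryos, correct for those controls as usual, and report the result as outcrossing.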